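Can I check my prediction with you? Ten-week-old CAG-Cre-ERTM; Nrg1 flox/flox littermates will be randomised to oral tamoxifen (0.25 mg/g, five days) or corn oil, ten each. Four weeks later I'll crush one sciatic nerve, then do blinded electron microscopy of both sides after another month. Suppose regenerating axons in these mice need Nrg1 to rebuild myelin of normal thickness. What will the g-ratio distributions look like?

Both groups carry CAG-Cre-ERTM, which can recombine somewhat without tamoxifen. This leak would not cancel completely, because it would make some control axons behave like knockouts. However, erasing the contrast would require deletion in a large share of the relevant neurons. Background recombination is likely to be far below induced levels, and extensive early deletion would reveal itself as thin myelin in uncrushed control nerves.

Tamoxifen exposure also differs between groups, but four weeks of washout makes a large residual effect unlikely. The crush itself leaves thinner myelin even in normal mice, so the informative comparison is between crushed nerves at matched axon diameters.

Uncrushed nerves should therefore overlap in both groups, at g-ratios of roughly 0.6–0.7, since established adult myelin depends little on continued Nrg1. Crushed oil-treated nerves should shift modestly upwards, to roughly 0.7–0.75. Crushed tamoxifen-treated nerves should shift clearly further, to roughly 0.8 or above, probably with a broader distribution as axons escaping deletion remyelinate normally. Some axons large enough to be myelinated may remain bare, with a g-ratio of 1, and should be counted separately so that the deficit is not understated.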